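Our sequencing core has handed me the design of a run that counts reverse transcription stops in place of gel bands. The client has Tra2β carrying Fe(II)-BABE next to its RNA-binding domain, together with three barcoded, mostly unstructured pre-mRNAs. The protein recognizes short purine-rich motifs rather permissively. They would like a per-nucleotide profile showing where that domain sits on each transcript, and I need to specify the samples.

Read depth will not rescue a poor binding reaction. With only protein and RNA present, Tra2β can cleave from countless marginal sites, and the sequencer will faithfully count those breaks. I therefore want splicing-competent nuclear extract in the tubes at 9% (v/v). It will absorb some radicals, but its proteins probably crowd the conjugate off marginal sites, so peaks can become easier to distinguish.

My sample sheet will specify 0.1 µM total substrate, 1 mM ATP, 20 mM creatine phosphate, and either 0.9 or 1.2 µM conjugate. That generous excess allows for competition. Binding will take 30–45 minutes at 30°C, followed by cooling and a 10-minute cleavage on ice using 5 mM fresh ascorbic acid and 0.025% peroxide. Substrate-specific primers should keep most extract RNA out of the libraries.

Each condition needs its own mock-labeled, cysteine-free partner, so that I can divide normalized stop counts position by position. I cannot promise how much extract will help, as it has little validation. A pilot including buffer-only samples will show which condition gives the greatest repeatable enrichment.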